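Electroporation is meant to put a gene into cells so that you can see what it does. But in a well of mast cells, many miss the plasmid and go on secreting normally. Measure the whole well, and they dilute the gene's effect.

Tracing has a similar gap. A small injection meant to mark mouse cortical neurons that project to lower brain regions misses the earliest-born group. Call everything unmarked the other class, and you can get the birth order backwards. Each time, we've credited a method with cells it never reached.

Now let's try the eye.

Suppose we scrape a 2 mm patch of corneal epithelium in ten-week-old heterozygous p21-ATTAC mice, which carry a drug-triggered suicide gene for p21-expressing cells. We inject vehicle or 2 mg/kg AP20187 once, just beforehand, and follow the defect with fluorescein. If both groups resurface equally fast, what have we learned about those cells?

Again we're assuming that the method reaches everyone. Any surviving cell keeps working, as the untransfected mast cell does, and gets misfiled, as the untraced neuron does, this time under "dead". We could end up declaring useful cells useless.

Why expect survivors? In skin, that dose can hold back closure in homozygotes but not in heterozygotes, probably because one copy yields too little caspase. Labs don't all agree, and for cornea this is just a suspicion, but it leaves our null result inconclusive.

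So breed homozygotes, confirm them by genomic qPCR, and test them beside heterozygotes, each with vehicle controls. Keep the early injection, since skin makes p21 from stored mRNA in about ninety minutes. Count cells with p21 protein within the first day, in epithelium and stroma separately, and follow closure from the first hours through day three.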